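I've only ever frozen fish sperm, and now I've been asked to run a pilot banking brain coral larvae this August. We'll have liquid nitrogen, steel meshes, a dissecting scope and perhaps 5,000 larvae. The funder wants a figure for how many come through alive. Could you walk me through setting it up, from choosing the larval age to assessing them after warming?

I'd vitrify small batches on the meshes and report the percentage swimming 24 hours after warming, together with their size. Unlike sperm, these large, fatty larvae tolerate slow freezing poorly and need extremely fast cooling and warming. Promise the funder a measurement, because survival could be low or zero.

- Rehearse before August. Blotted meshes carrying solution alone should stay clear in nitrogen, as whitening means ice. Confirm your species' spawning dates and permits too.
- Start with newly swimming larvae, about two to three days old, and repeat two days later. Keep them in filtered seawater near 27 to 28 °C.
- Spend about 600 on a toxicity screen without cooling. A reasonable starting mixture is 3 to 3.5 M total permeating cryoprotectant, such as propylene glycol with DMSO, plus 0.5 to 1 M trehalose. Try two minutes at half strength, then one, two or four at full strength. This will need tuning, so take forward the longest exposure they tolerate well.
- Load 20 to 30 per mesh in a single layer, photograph them for counting, blot from underneath and plunge immediately. Excess liquid is a common cause of failure.
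- Warm by moving the mesh within a second into stirred seawater with about 0.5 M trehalose at rearing temperature. Dilute stepwise to plain seawater over about ten minutes.
- Count normally shaped, forward swimmers at 2, 24 and 48 hours, then offer conditioned tiles to test settlement.
- At 24 hours, photograph about 100 swimmers per group with a scale. Vitrified coral larvae may crack into pieces that look and swim like small larvae, so one can be counted several times. Compare volumes, estimated from length and width, since a piece with a third of the volume is still about 70% as long.

At each age, run six meshes each of vitrified, cryoprotectant-only and handling-only larvae, using about 900 altogether. That leaves plenty for refinement and banking under liquid nitrogen.

If the cryoprotectant-only group dies, shorten exposure or lower the concentration. If only vitrified larvae die, suspect ice or chilling injury, and first improve blotting and transfer speed. Should that fail, seek a collaborator with laser warming. Freezing sperm on spawning night is good insurance.

Calculate survival against the number loaded, since dead larvae dissolve, and report it with a confidence interval alongside the controls. If warmed swimmers are clearly smaller than both controls, call the figure swimmer yield, an upper bound on survival, and give the ratio of median volumes too.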